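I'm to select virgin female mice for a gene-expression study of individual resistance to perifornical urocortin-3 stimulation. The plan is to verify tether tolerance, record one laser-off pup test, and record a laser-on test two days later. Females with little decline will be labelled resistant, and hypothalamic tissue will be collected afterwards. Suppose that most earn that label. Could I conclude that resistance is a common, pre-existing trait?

I would be sorting individuals with a procedure that can alter them. When the reference trial provides experience, an apparently inborn quality may be something the assay has just supplied.

Here the laser-off test could create my resistant class. Though the evidence is limited, one unstimulated meeting with pups can leave virgins parenting through later activation, probably as a result of learning. I couldn't claim a prior trait, and I might search for its molecular signature in animals that began fully susceptible.

I'll instead keep the females pup-naive and use ON, OFF, ON, with short, evenly spaced tests and identically tested fluorophore controls. Suppression should show mainly in the second ON, so I'll subtract that session from OFF, for both fraction retrieved and fraction of time in the nest with pups. For each, I'll subtract the mean control difference and divide by the pooled within-group standard deviation, then average the two. This score is unvalidated, so before selecting tissue I'll check that it varies more among stimulated females than controls and agrees with latency changes.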